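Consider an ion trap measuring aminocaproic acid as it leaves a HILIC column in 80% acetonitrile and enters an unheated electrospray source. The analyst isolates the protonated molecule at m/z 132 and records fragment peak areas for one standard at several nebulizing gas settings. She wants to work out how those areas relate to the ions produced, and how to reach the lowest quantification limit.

Suppose total analyte signal T divides between [M+H]⁺, with intensity H, and its acetonitrile adduct at m/z 173, with intensity A. Defining R = H/A gives H = TR/(1 + R). More nebulizing gas or faster LC flow can drive R toward zero, so H can vanish while T rises and A approaches T. Isolating only 132 hides this shift.

Therefore, measure H and A in on-column scans while varying both flows. If strong drying leaves R well below one, fragment 173 instead. Evidence across instruments is thin, so confirm the advantage with dilute matrix spikes.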